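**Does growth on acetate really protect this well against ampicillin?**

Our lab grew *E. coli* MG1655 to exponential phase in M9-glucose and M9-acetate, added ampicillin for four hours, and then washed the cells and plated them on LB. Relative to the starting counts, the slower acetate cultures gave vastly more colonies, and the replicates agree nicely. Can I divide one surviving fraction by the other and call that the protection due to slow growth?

**Best answer:** A cell can survive ampicillin and still fail to form a colony on LB. Survivors with damaged walls may recover only if left in familiar liquid medium. Plates can read around fiftyfold low for fast cultures yet be nearly right for slow ones, so much of your effect could arise after treatment, however well it replicates.

Recount by most probable number (MPN). Wash away the drug and resuspend to the starting volume, keeping glucose cells in M9-glucose and acetate cells in M9-acetate. In those same media, run three or more series of 50 µL into 450 µL until the final wells receive no cells. Guard against evaporation and wait until positives stop appearing, allowing for lag plus about 28 doublings. Read an MPN table and normalize to pretreatment samples counted identically. Add wells and cultures if you need to resolve a few-fold difference.

The size of the bias rests on one strain, so measure yours by plating in parallel. If the MPN-to-colony ratio differs between media, calculate protection from MPN. Until then, report "colony-forming recovery on LB" and say that the difference in killing may be much smaller.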